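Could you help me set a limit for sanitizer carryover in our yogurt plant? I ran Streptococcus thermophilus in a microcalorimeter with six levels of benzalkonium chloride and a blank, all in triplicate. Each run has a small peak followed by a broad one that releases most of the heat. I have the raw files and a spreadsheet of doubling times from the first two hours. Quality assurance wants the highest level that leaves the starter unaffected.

Most of your heat comes from the second peak, which your doubling times never sample. That phase could be disturbed at a level they would pass. Even early on, opposing changes in maximal rate and nutrient affinity can preserve the doubling time.

Replot the raw power P against accumulated heat H. Treat the peaks as successive segments, keep H running, and drop the transition and tail. Fit each to P = r0·H·(H0 − H)/(H0 − H + Hf), obtaining maximal rate r0, exhaustion heat H0 and half-saturation constant Hf.

For each peak and level, compute x = Hf,blank/(Hf,blank + Hf,dose) and y = x·r0,dose/r0,blank. An unaffected starter gives (0.5, 0.5). Lower x means weaker apparent affinity, and lower y means slower growth at the nutrient level that half-saturates the blank.

Your candidate limit is the highest level up to which both coordinates, in both phases, stay within the blanks' replicate scatter. Tell quality assurance which phase sets it. The evidence for this analysis comes from only two metals, so confirm the limit with a full acidification run in milk.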